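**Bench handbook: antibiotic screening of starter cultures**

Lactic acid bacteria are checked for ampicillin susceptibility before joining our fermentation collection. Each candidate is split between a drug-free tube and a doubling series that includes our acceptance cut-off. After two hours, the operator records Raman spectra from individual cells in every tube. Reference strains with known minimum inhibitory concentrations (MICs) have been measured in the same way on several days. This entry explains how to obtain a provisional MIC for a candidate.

Keep cells separate until the final count. Near the MIC, a susceptible culture can contain unchanged cells alongside two groups whose bands move in opposite directions. Their average can resemble an untreated culture and suggest resistance.

1. Correct the background, retain 650–1750 cm⁻¹ and normalise, so that overall brightness does not drive the call.

2. From every spectrum, including each control, subtract the mean of untreated cells from that strain and day. This removes strain and session offsets while preserving each cell's response.

3. Run principal component analysis on the reference differences and draw histograms of the leading scores. Look for treated cells on both sides of the controls. Keep both tails, because both may be responders.

4. Label untreated susceptible cells "no effect" and those at inhibitory doses "effect", even though some will look normal. Set aside resistant strains and lower doses to provide a separate test.

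5. Fit a support vector machine to the full differences using K(d,d′) = exp(−γ‖d−d′‖²), tuning γ and cost inside the training folds. The kernel matters because it can enclose the unchanged centre. A linear model would leave one tail on the same side as the controls.

6. Classify the candidate's cells and take the majority in each tube. Responses in either direction now count together. The concentration where the majority becomes "effect" is the provisional MIC. Expect wavering votes just below it.

7. Set the routine cell count by repeatedly subsampling treated and control cells until calls are stable. Both groups matter, since noise in the control mean enters every difference.

8. Hold out entire days and, where possible, strains. Confirm that resistant references vote "no effect" below their MICs, and run averaging on the same folds. Support comes from a few E. coli strains, so verify against broth dilution before accepting a starter.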